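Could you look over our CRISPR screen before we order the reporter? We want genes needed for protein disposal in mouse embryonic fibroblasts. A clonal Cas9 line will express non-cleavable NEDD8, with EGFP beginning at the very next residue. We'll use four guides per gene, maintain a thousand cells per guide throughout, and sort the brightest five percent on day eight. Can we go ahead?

Most people would worry about losing guides by chance, but a thousand cells per guide is ample coverage.

What catches my eye is that you're selecting on the activity of a domain that abuts another. Fusion partners can impair each other, and when the impaired one supplies the signal, a cell full of the protein looks much like a cell that has destroyed it.

Your sorter would face exactly that difficulty. Non-cleavable NEDD8 attached directly to EGFP's N-terminus barely fluoresces in mammalian cells, probably because it hinders folding or chromophore formation. Knockouts that stabilize it could stay outside your gate, and you'd score real disposal genes as irrelevant. What little light remains may come mostly from traces of cleaved GFP, so even your hits would be hard to interpret.

Order the reporter with eight spacer residues between the domains, which makes it fluorescent while keeping it short-lived. Get two designs if you can, as experience is limited to one. Before adding the library, give your clone 10 µM MLN7243, a ubiquitin E1 inhibitor, for two to three hours. Calculate treated minus untreated mean fluorescence, divided by treated minus untreated band intensity on a linear-range GFP blot. Include a destabilized GFP known to fluoresce, and reject any design that is severalfold dimmer. The spaced reporter's fluorescence response is established only for E1 inhibition, so blot the relevant knockouts before declaring any pathway uninvolved.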